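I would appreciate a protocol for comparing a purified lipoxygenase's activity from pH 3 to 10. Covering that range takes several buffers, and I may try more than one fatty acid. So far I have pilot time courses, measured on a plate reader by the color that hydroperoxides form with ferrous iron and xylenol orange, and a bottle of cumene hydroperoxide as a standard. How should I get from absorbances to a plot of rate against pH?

Build the experiment around a separate standard curve for every buffer at every pH. A single curve seems reasonable because the reagent makes all the wells strongly acidic, but the color yield still depends on what the sample was dissolved in. Within Tris–HCl alone, allow for about a twofold rise from pH 8 to pH 10. That can create a false optimum, even with perfectly straight time courses.

1. Choose buffers such as citrate, Bis–Tris and Tris–HCl. Avoid phosphate, which binds iron.
2. On the day, prepare 2.0 mM ferrous sulfate, 0.29 mM xylenol orange and 440 mM perchloric acid in 9:1 methanol/water. Expect linearity to around 100 µM. For dilute samples, 110 mM acid is several times more sensitive, but it is linear only to about 20–35 µM and still needs separate curves.
3. For each condition, prepare standards and a blank in the very buffer used for the reaction, matching batch, concentration and pH. This step matters most.
4. Collect timed aliquots from reactions and no-enzyme controls. Combine 30 µL of each aliquot or standard with 150 µL of reagent, leave for 15 minutes at room temperature, and measure at 570 nm.
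5. Fit the straight portion of each curve, then use concentration = (sample absorbance − control absorbance) / that condition's slope.
6. For absolute rates or substrate comparisons, measure the actual product alongside cumene hydroperoxide and multiply by (cumene slope / product slope). Fatty acid hydroperoxides tend to give only half to four-fifths as much color.
7. Derive rates from the converted concentrations and plot them against pH.

The cause of the buffer effect is unresolved, and its size for fatty acid products is uncertain, so test a known product concentration in every condition. Where the buffer transmits ultraviolet light, you can also check linoleic hydroperoxide at 234 nm (ε = 25,000 M⁻¹ cm⁻¹), although agreement between the assays is established only at pH 6.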